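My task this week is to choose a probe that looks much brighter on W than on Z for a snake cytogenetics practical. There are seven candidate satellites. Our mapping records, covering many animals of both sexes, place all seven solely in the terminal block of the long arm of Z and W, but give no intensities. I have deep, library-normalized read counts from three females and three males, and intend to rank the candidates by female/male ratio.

Is there any reason this ranking would mislead me? It would if the families had substantial autosomal arrays, which dilute W enrichment and can differ enough between individuals to imitate it. It would also miss useful probes whose positions differ between Z and W. With an unmapped catalog, I would allow for that by giving about half my probes to families chosen regardless of bias, including highly and moderately abundant ones.

These seven, however, are already mapped to the same block on the sex pair and nowhere else. There is no appreciable autosomal contribution and no positional difference to discover. The ratio reduces to R = (Z + W) / (2Z), so W/Z = 2R − 1. A ratio of 3, for example, would mean about five times as much repeat on W. That is exactly the contrast I have been asked to maximize.

I'll sort by R as intended, label the top family, and try it on female and male spreads at the classroom microscope's settings before preparing the students' slides.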